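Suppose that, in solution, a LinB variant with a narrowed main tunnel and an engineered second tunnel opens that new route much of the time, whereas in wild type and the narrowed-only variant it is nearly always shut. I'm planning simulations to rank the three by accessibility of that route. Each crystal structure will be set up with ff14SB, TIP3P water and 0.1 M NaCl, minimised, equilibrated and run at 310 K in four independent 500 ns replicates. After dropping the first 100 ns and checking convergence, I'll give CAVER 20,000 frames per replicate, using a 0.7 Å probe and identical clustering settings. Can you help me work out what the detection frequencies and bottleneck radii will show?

Start with what the probe counts. At 0.7 Å it is half the radius of water, so CAVER will register crevices that nothing could pass through. That would spoil the frequency ranking if the shut route exceeded 0.7 Å almost constantly, pushing all three proteins towards 100%. A route plugged by bulky side chains should pinch below that much of the time, though, while the engineered opening should rarely do so. I expect inflated detection in the controls with the main contrast preserved, and the radii will separate the proteins even if detection runs high.

Sampling is the next question. You retain 1.6 µs per protein, with frames 20 ps apart if they span the last 400 ns. Side-chain and small loop gating on roughly 1 to 100 ns timescales would give tens of events or more. Microsecond gating would be undersampled, but that mainly affects rare openings in the controls, and is unlikely to hide a state the engineered variant commonly occupies.

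TIP3P diffuses roughly twice as fast as real water and can shift hydration and gating. I would allow, roughly, a tenth or two of an ångström in mean radius. Erasing your contrast would take a variant-specific bias of around 2 kcal/mol or more, enough to turn 50% open into a few percent. That is unlikely with the same water model in three nearly identical proteins.

The engineered variant should therefore rank clearly first, with the route detected in most frames and bottlenecks often reaching about 1.4 Å or more. Wild type and the narrowed-only variant should show lower detection, with radii mostly around 0.7 to 1.0 Å as a rough estimate, and may not be separable from each other. Check that the cluster follows the same lining residues in each protein, and report the fraction of all frames above 1.4 Å alongside detection frequency, since that better represents opening.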